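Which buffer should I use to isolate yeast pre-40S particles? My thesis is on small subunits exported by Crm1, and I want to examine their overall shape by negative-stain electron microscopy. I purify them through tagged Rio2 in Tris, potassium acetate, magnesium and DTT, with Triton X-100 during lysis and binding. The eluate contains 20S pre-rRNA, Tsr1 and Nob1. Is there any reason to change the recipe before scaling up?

Keep your recipe and scale up. The time to change is when you are trying to detect Crm1 itself on pre-ribosomes, since that association can vanish in Tris/acetate/magnesium/Triton. A phosphate/NaCl buffer containing EDTA, fluoride, vanadate and NP-40 serves that purpose. You are capturing particles through Rio2, an assembly factor, so your yield does not depend on the exportin staying attached. You already have the expected RNA and partners. Structural work also needs magnesium, and EDTA could disturb the shapes you want to see. Check a trial grid and carry on.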